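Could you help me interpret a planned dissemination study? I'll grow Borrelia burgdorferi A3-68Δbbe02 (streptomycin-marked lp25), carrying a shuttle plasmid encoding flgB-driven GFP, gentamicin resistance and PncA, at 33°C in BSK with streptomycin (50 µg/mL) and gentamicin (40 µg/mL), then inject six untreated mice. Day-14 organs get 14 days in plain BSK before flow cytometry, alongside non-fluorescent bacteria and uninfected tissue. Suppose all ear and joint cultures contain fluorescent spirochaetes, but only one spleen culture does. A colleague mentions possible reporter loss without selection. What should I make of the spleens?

Outgrowth in BSK turns a few viable spirochaetes into a large population, so your assay mainly asks whether each tissue sample contained any live, labelled bacteria. The flgB promoter is constitutive, so cells that keep the plasmid should stay green. PncA can maintain a shuttle plasmid in mice when lp25 is missing, but your strain retains lp25 and its own pncA, so you shouldn't count on that selection. Some cells could lose the reporter over four weeks without gentamicin.

Could that account for five negative spleens? Flow cytometry can detect a small fluorescent minority in a grown culture, so partial loss would still give a positive result. Essentially all the bacteria in each of those five cultures would have to be dark. Yet the ear and joint bacteria came from the same inoculum, spent just as long without antibiotic, and gave fluorescent cultures from every mouse. There is no good reason to expect the spleen to select specifically against the reporter. A culture founded by one or two cells might be dark by chance, but for that to happen five times in six, most of the population would need to have lost a type of plasmid that is usually fairly stable over this period. It would also mean that the spleens held very few bacteria anyway.

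The pattern fits the organism's ordinary behaviour. B. burgdorferi passes transiently through blood and settles in skin, joints and other collagen-rich tissues, while splenic burdens tend to be low and recovery inconsistent.

I would conclude that the strain disseminated in all six mice, and that viable spirochaetes were scarce or absent in most spleens at day 14. Report recovery of fluorescent bacteria as 6/6 for ear, 6/6 for joint and 1/6 for spleen, with the negative spleens below the detection limit of culture.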